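Why might something fail to reach a partner that suits it perfectly? A splicing protein expressed at low levels can scarcely accumulate at laser-damaged DNA, though it does so once splicing is inhibited. Its usual work probably leaves too few molecules free.

In a peptide database search, each spectrum is awarded to one sequence. Admit many doubtful candidates and some beat the true one, and deleting those matches afterwards does not bring it back. One case is physical and the other computational, but in both the thing needed is already taken.

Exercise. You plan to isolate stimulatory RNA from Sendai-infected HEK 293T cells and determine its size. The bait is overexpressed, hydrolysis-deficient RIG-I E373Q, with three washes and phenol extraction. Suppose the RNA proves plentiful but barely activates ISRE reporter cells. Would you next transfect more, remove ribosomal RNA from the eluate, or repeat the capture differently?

Solution. The first two options assume that the wanted material was collected and is merely diluted. Yet a collector of limited capacity that cannot discard its mistakes may never collect it at all. Like the busy splicing protein, E373Q is probably occupied elsewhere, on abundant host duplexes that hydrolysis would normally make it leave. Cleaning the eluate would then resemble deleting wrong matches after the search. Continued failure might persuade you that the cells contain no ligand.

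RNA bound by E373Q is essentially non-stimulatory, a much greater loss than its roughly threefold yield explains. Repeat the capture with wild-type RIG-I, alongside the mutant and an irrelevant protein. Compare 28S:18S ratios in inputs and pulldowns, where trapping on ribosomes should show as 28S enrichment. Measure viral RNA in both as well, since the mutant might also suppress infection by inducing interferon. Test 250 ng of each preparation per well of a 24-well plate, and take the active wild-type RNA forward for sizing.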